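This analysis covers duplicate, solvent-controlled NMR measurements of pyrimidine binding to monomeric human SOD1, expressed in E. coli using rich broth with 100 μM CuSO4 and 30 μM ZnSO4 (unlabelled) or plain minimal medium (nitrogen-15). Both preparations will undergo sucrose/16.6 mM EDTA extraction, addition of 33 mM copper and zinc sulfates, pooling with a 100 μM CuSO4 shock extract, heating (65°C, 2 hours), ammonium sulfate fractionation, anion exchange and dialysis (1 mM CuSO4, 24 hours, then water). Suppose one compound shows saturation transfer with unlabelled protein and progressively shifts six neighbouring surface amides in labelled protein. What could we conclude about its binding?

Let's imagine we report a binding site and it turns out to be wrong. Duplicates and solvent controls wouldn't reveal a fault in the protein itself, so we work back to its preparation. Only one culture received extra copper and zinc. Could we be detecting binding to mature SOD1 but mapping it on a floppy, metal-free form?

For that, much of the labelled protein would have to remain unmetallated to the end. Yet both preparations meet EDTA, then copper and zinc in excess of that EDTA, then heating and a day in 1 mM copper. Those shared steps should largely determine metal content, and the heating also tends to remove poorly folded protein. Occupancy may not be perfect, but a large difference inherited from the media is unlikely.

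Now let's look at that last dialysis. Water might leave some copper on the surface, and a pyrimidine nitrogen could coordinate it, giving us the same artificial site in both batches. But Cu(II) is paramagnetic and severely broadens nearby amides, out to roughly 10 Å. If it were anchoring the ligand, we would expect missing or fading peaks at the contact site. We instead have six neighbours that we can follow as they move, which fits ordinary surface binding much better.

So we can conclude that the compound binds reversibly to this monomeric SOD1, most likely at or beside the patch containing those six residues. Saturation transfer shows contact from the ligand's side, and the clustered shifts locate it from the protein's side. Their progressive movement indicates fast exchange, typical of weak binding. We would need a fitted titration with enough curvature to quote an affinity, and these observations don't establish a binding pose, protein stabilisation or binding to the native dimer.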